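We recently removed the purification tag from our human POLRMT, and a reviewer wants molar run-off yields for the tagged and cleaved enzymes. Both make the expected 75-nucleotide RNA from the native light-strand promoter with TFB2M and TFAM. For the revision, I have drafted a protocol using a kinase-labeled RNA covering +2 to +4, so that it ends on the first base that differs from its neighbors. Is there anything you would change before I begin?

Move the primer back one position, so that it covers +1 to +3, and keep the labeled 5′ phosphate. Your design looks securely anchored, but POLRMT uses it poorly, so both enzymes would probably seem less productive than they are. Shortening it to the starting dinucleotide won't help, since that slips or adds the +4 base prematurely, creating the same unproductive trimer. The +1 to +3 primer, homopolymer though it is, gives efficient, specific extension. This advantage hasn't been quantified, so confirm a strong 75-nucleotide band before comparing your enzymes.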